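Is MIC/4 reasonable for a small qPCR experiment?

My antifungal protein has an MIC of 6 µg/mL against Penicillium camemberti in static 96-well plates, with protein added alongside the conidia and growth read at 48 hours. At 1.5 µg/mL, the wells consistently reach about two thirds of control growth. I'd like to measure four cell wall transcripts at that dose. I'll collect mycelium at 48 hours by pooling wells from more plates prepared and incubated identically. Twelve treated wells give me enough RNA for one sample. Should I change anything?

Best answer: Your dose is reasonable, and you can use it as planned.

The time to distrust a fraction of the MIC is when you take it from still wells into strongly shaken flasks and add the protein at inoculation. Growth can then fail far below the plate MIC, and the dose has to be found again in the new vessel. You are harvesting from identical static plates at the same age, so your existing measurements apply directly. Diluting much further could simply remove the effect you want to study.

Set up at least three independent replicates, each from a fresh conidial suspension. For each, prepare twelve wells at 1.5 µg/mL and twelve with buffer alone, plus a few spares. Spread both treatments across the plate so that edge evaporation does not favor either. Read growth before harvesting to confirm that it is still about two thirds of the control, then pool and freeze quickly.

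Normalize to reference genes that you have checked for stability under treatment, and report the results as expression after continuous exposure.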